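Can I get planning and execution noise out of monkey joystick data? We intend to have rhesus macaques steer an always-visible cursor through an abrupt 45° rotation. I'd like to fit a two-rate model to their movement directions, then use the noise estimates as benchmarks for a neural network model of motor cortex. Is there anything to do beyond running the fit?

Yes, look at the residuals around onset. In healthy adult humans, variance increases during this kind of learning, and constant-noise fits miss it. You can't assume that transfers to macaques, so compute variance and lag-one autocovariance in sliding 21-trial windows, average across animals, and draw the model's predictions on top.

Have an alternative ready in which fast planning variance equals s² + κ²(m² + P). The constant s² is shared with the slow process, and κ is one extra parameter. Get the fast state's mean m and variance P by running the model through the schedule without feeding it the joystick data.

Why would those curves move? A disturbance to the plan survives into the next trial, so more planning noise makes neighboring residuals both larger and more alike. An execution slip gets corrected, pushing the next residual the other way. Humans show the first pattern, although what drives the growth is still open.

Keep constant noise if it predicts both curves. If variance rises while autocovariance drops, vary execution noise. If both rise, vary planning noise, trying fast-state and recent-error scaling.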